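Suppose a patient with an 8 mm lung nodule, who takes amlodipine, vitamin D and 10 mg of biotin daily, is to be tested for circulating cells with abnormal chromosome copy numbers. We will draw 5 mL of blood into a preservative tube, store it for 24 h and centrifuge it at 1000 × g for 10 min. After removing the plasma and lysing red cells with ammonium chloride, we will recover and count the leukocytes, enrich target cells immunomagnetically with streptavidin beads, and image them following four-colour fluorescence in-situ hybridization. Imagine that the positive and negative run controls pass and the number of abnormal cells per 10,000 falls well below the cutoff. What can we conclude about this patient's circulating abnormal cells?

The detail that stands out is 10 mg of biotin daily alongside a streptavidin-based step. That dose can distort some immunoassays, and run controls would not reveal interference confined to one patient's blood. For it to matter here, though, enough free biotin would have to reach the beads to occupy a substantial share of their binding sites.

Plasma biotin at this dose peaks at roughly 100 ng/mL, or about one nanomole in the whole tube. In vulnerable immunoassays, serum or plasma meets the streptavidin directly. Here the plasma is removed first, and the cells are then diluted in lysis buffer and recovered before any beads are added. Together, those steps should reduce free biotin by roughly a hundredfold or more, leaving around ten picomoles at most. Streptavidin beads typically bind hundreds of picomoles or more per milligram. Biotin inside the leukocytes is largely attached to enzymes and is not available to the beads. The supplement should therefore have no meaningful effect on enrichment, and neither amlodipine nor vitamin D interferes with this chemistry.

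With passing controls and a count well below the cutoff, this is a valid negative result: the patient has no elevation of circulating cells with the copy-number abnormalities that these probes detect. There is no need to stop biotin and redraw. The result lowers the likelihood of malignancy without excluding it, and the nodule should receive its usual imaging follow-up.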